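The enzyme mix USER II is meant to open hairpin adapters so that a sequencing library can be amplified. It readily cuts free adapter, yet leaves most product uncut in a completed, heat-inactivated ligation, probably because an unknown component inhibits it.

Absorbance is meant to show how much dye a biochar leaves in solution. Heavily oxidized biochar, however, releases material that displaces the dye's band, probably by binding it, so the remaining dye probably reads low. In each case, behaviour in a simple solution misrepresents the real mixture.

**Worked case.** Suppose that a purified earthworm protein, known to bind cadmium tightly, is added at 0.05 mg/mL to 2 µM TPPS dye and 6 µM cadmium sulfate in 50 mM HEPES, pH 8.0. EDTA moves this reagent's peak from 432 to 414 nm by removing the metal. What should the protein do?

EDTA, like free adapter, is the uncomplicated test. The protein, like biochar, both removes something and brings material that may disturb the reading. Proteins can bind metal-free TPPS and red-shift it enough to conceal its release. The 414 nm peak may therefore be weak or absent, wrongly suggesting an inactive preparation.

To settle this for the earthworm protein, scan cadmium-free dye with and without it, and repeat both scans in 0.1% SDS, which suppresses dye–protein binding. If detergent keeps the band at 414 nm, run the assay with 0.1% SDS, added after the cadmium complex forms. Removal of metal should then raise 414 nm and lower 432 nm.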